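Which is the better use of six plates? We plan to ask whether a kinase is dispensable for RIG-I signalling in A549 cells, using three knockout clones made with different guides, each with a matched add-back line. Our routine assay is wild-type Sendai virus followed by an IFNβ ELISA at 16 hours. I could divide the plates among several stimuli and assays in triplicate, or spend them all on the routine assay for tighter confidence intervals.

Clonal artefacts are what people usually raise first, but your independent guides and add-backs cover those.

What matters more is that the second design repeats a single way of asking the question. Replication shrinks random error. If a particular input yields the same output with or without a contributing component, more wells merely make that equality more convincing.

With Sendai as your input and IFNβ as your output, you could publish a very precise false negative. Wild-type Sendai can induce abundant, equal interferon in control and knockout fibroblasts even when the deleted protein helps RIG-I signal. This happens with mouse TRAF6, whose loss does lower interferon when the virus lacks a working C or V protein. These are interferon antagonists, so their activity may be what hides the difference, but that is unsettled. Nor is it known whether A549 cells or your kinase behave this way.

Divide the plates, then. Keep wild-type Sendai, and put an established C- or V-deficient strain next to it at matched dose and time. Include an unrelated RIG-I stimulus, ideally transfected in vitro-transcribed double-stranded RNA, which brings no viral proteins. Assay each supernatant for IL-6 as well as IFNβ, and confirm any IL-6 shortfall by NF-κB DNA binding. Examine IRF7 alongside IRF3, since IRF3 can dimerise normally while interferon falls. If resting IRF7 is scarce, express it equally in both genotypes, and divide phospho-IRF7 at each time by total IRF7 at time zero, because stimulation can degrade it. Save the last plate for testing the add-backs with whichever stimulus exposes a defect.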